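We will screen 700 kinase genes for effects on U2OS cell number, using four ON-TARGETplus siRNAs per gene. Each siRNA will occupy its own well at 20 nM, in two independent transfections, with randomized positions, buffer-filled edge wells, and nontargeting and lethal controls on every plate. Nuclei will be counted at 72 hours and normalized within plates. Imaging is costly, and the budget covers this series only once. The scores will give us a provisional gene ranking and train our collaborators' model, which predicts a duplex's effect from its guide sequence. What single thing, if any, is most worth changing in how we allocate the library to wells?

I have 2,800 duplexes in duplicate, or 5,600 sample wells, serving two purposes. The likeliest way for a clean screen to mislead is through seed-mediated repression, which can change cell number reproducibly and put an irrelevant kinase near the top. ON-TARGETplus chemistry reduces this without eliminating it. However, four separately measured duplexes let me see when one sequence is carrying a gene, and the ranking is only provisional. For the model, a seed effect is part of the very thing being predicted, the effect of a duplex given its guide sequence.

Would another allocation do better? Pooling would cut imaging fourfold, but erase both the sequence-level labels and the agreement between duplexes. Seed-matched controls would help attribute effects to genes, but providing one for every duplex would consume half the wells, mostly for genes with no phenotype. Lowering the dose would reduce off-target activity, at the price of weaker knockdown for some duplexes, and 20 nM is a reasonable working concentration.

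The strongest alternative is to exchange the second transfection for four new sequences per gene, since new sequences average out seed effects and repeats cannot. That would require a second library, though. With the existing one, the repeat exposes failed transfections and tells the collaborators how much of the variation is reproducible, which they cannot learn later if the series runs only once.

Position and plate effects could masquerade as sequence effects, but randomization, buffered edges and controls on every plate address them. A 72-hour count will miss some stable or redundant kinases, which rearranging wells would not fix.

The remaining risk is some off-target hits in a provisional list, and I don't think that justifies sacrificing either individual duplex measurements or replication. I would keep the allocation and run the screen as planned.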